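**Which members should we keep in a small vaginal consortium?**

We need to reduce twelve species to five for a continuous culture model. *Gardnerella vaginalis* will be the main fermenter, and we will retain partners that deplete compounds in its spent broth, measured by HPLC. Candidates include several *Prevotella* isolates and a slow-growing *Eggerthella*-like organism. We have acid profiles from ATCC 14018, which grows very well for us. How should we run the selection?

The usual approach is to screen everything against the type strain's broth, but here that could eliminate a real partner. ATCC 14018 has a premature stop codon in pyruvate formate-lyase and releases no detectable formate. Your *Eggerthella*-like candidate may well be a formate consumer, and that donor would give it none. UPII 315-A produces formate, in line with other *Gardnerella*.

Settling the donor matters more than any later refinement, so I would work in this order.

1. Write down the enzymes for each exchanged acid. Include the lyase and its activator for formate, lactate dehydrogenase for lactate, and phosphate acetyltransferase and acetate kinase for acetate.
2. Survey *G. vaginalis* genomes to establish the normal complement.
3. Examine each possible donor for nonsense mutations, frameshifts and shortened genes. Neither a homology hit nor a species-level checklist shows that its own copy works.
4. Take an authenticated strain with intact genes and demonstrated output, probably UPII 315-A. Popularity and type status count only between otherwise equal candidates.
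5. Confirm its products in three anaerobic cultures at around 48 hours, correcting for matched blank medium. Low formate may rise with roughly 10 or 100 mM pyruvate, but check for poorer growth.
6. Treat parallel cultures with 1 mM sodium hypophosphite. Expect about nine-tenths less formate with only slightly less growth, which shows why a thriving culture is no guarantee.
7. Filter-sterilize untreated spent broth and inoculate your candidates, including any that encode formate dehydrogenase. Compare formate, other acids and pH against mock-inoculated portions, giving slow growers about five days. Most will probably leave formate untouched.
8. Test consumers for a growth advantage by viable counts with and without 20 mM formate.

The mutation has not been proved to cause the defect, and knowledge is limited to a few isolates in rich media. Recheck the exchange in your reactor medium before finalizing the five.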